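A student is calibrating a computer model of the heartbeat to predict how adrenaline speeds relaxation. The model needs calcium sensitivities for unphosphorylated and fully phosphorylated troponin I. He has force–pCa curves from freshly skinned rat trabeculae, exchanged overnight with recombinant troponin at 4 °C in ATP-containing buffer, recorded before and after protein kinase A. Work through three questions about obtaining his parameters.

Fresh muscle can emerge from such an exchange with nearly one phosphate per troponin I, probably through retained kinases.

1. How would that affect his prediction? His baseline would already be partly desensitized, so the model would understate phosphorylation's effect.

2. What should he fit instead? He needs curves from muscles given lambda phosphatase after exchange, immediately before recording, bearing in mind that other proteins also lose phosphate.

3. How can he confirm this, given the slim evidence? He should compare exchanged and treated muscles on Phos-tag blots, seeking under 0.1 mol Pi/mol.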